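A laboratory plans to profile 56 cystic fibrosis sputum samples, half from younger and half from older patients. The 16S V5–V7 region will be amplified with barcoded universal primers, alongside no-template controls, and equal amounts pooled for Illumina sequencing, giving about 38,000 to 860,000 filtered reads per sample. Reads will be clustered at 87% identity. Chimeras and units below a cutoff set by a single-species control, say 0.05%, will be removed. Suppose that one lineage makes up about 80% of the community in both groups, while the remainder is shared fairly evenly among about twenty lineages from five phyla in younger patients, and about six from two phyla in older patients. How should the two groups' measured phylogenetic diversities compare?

Phylogenetic diversity, in its usual form as Faith's index, adds up the branch lengths connecting all the lineages detected in a sample. It depends on which lineages are present and how distantly they are related, so the shared 80% dominance does not make the groups alike.

Read depth varies more than twentyfold, which raises the question of whether the shallow samples could miss lineages. In younger patients, twenty lineages share 20% of the community, giving about 1% each. Even at 38,000 reads, that is roughly 380 reads per lineage, against a cutoff of 19. In older patients, each of the six minor lineages makes up about 3.3%, or roughly 1,270 reads. All are far above the detection limit, and a lineage several times rarer would still be retained. Sequencing to 860,000 reads finds the same lineages, while the proportional cutoff keeps rare errors from accumulating as extra units. Depth will therefore not drive this comparison.

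Clustering at 87% may merge close relatives, but these contribute little separate branch length, and the deep branches between phyla are preserved. Younger patients will show up to about 21 units across five phyla, and older patients up to about seven across two. The ratio of diversities need not be threefold, since it depends on the tree.

Measured phylogenetic diversity should be clearly higher in the younger group, reflecting a real difference between the communities.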